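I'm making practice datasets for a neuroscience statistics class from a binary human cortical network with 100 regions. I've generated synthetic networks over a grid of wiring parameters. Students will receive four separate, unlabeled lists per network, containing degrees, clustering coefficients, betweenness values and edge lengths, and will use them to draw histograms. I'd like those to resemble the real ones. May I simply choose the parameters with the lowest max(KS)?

Yes, go ahead. That score misleads when it is taken as evidence of correctly placed hubs or long connections, because it responds mainly to short-range structure. Your students get only unlabeled values for histograms, so anatomical placement never enters the exercise, and distributions are exactly what the score compares.

For each of the four measures, find the largest vertical gap between the synthetic and real cumulative distributions. Take the maximum of those four gaps, average it over repeated simulations at each grid point, and use the parameters with the lowest average.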